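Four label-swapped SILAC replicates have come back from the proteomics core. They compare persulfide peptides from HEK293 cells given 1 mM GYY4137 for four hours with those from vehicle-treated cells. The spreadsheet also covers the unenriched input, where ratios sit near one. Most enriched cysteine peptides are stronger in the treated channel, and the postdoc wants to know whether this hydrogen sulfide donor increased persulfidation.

GYY4137 releases sulfide slowly, and this exposure lasted four hours. The risk of almost no sites rising concerns brief NaSH or Na₂S pulses. Even those salts raise total signal in some labs' cells after an hour or more, so test them yourself against a polysulfide control when using them.

With sustained delivery, the standard calculation applies. Observed ratio equals persulfide change times mixing bias. The median non-cysteine input ratio estimates that bias, so change = observed ratio/input median. That median is near one here, so the broad rise supports increased persulfidation.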